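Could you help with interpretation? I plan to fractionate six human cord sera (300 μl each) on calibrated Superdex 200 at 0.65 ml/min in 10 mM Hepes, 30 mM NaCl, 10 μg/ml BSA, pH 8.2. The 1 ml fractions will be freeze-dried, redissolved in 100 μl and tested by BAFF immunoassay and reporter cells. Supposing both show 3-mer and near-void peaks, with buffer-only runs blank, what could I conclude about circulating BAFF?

Gel filtration is calibrated with purified globular proteins that keep their size during the run and interact with neither the matrix nor other proteins. Serum BAFF needs checking against those assumptions, since it can self-associate and is a trace component of a concentrated mixture.

The first question is whether pH 8.2 could create the large form. Mildly alkaline conditions do favour BAFF 60-mers, but preserving a particle is much easier than building one from twenty 3-mers. At roughly a few nanograms per millilitre, serum BAFF amounts to only tens of picomolar 3-mer, and the column dilutes it further. On a standard 24 ml column, the void emerges after roughly 12 minutes. A distinct peak there would require assembly early in that interval, since later assembly would give intermediate elution. Such rapid assembly at this concentration is unlikely.

The second question is whether size establishes identity, as it often does for a pure protein. Near the void, Superdex 200 cannot distinguish a 60-mer from BAFF associated with other large serum components, and low salt can favour such associations. Reporter activity argues against denatured material or simple immunoassay interference, but does not establish stoichiometry.

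Finally, freeze-drying could change recovery or activity. It occurs after separation, however, so it cannot move BAFF into earlier fractions. Tenfold concentration gives about 300 mM NaCl and 100 mM Hepes before dilution into the assays, and the blank runs show that this does not itself generate a signal.

The reasonable conclusion is that these cord sera contain both 3-mer BAFF and a high-molecular-weight form, probably present before fractionation, and that both yield active BAFF. The large form is compatible with a 60-mer, although naming it as such needs further evidence, such as assembly-sensitive antibody binding in fresh fractions. Peak ratios should not be read as exact circulating proportions, because the forms may differ in recovery and assay response.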